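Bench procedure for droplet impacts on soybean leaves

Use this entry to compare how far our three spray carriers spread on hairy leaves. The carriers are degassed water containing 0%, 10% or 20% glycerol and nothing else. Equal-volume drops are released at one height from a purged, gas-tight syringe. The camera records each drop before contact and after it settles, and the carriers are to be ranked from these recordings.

1. Note the liquid and dispenser. Pipetted surfactant solutions can hold bubbles that inflate imaged size, which calls for ranking by area. These degassed, surfactant-free carriers come from a purged syringe, so imaged size represents liquid.
2. Measure the pre-impact diameter D₀ from the film, since it is a valid reference here.
3. Measure the settled diameter D after a fixed delay, so that all drops have equal time to spread.
4. Rank by mean β = D/D₀ as usual, because no trapped air distorts the denominator.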